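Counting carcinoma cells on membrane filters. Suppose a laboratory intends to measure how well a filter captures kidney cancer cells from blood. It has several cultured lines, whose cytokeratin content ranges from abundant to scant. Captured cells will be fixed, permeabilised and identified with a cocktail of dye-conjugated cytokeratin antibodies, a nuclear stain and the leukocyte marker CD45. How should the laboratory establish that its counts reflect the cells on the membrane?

A captured cell is counted only if it stains. On microwell chips, green directly labelled cocktails miss about nine in ten low-cytokeratin lung cancer cells spiked into blood, while finding most cytokeratin-rich cells. Indirect staining, with unlabelled antibodies and a fluorescent secondary, raises detection there to roughly half to three-quarters. Whether kidney cells on filters behave alike is not established, but if they do, a good filter would appear to leak.

Prelabel the lowest- and highest-expressing lines with a fixable tracker dye. Mix known numbers of each separately with donor leukocytes, and stain matched aliquots both ways. Choose a CD45 antibody that the secondary cannot bind, and set thresholds with unspiked and no-primary controls. Count tracker-positive cells, then score the fraction called cytokeratin-positive.

Address missing tracker-positive cells first, by improving recovery. Poor scores in the rich line call for troubleshooting of staining and imaging. Otherwise, let the weakest line decide. If both stains fail, try an additional marker and retest. Keep direct staining if both do similarly well, and adopt indirect staining if direct staining falls far behind.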